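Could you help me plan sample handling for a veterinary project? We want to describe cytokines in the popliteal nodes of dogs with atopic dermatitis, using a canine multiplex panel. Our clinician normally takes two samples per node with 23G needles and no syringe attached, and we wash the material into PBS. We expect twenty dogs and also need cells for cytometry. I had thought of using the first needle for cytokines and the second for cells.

You can get cells from both needles, but make the second needle's first flush your provisional cytokine sample. Each needle carries only microliters, which flushing dilutes roughly a hundredfold. An opening pass may look cleaner yet give sparse, erratic profiles.

1. Use a fresh needle for each pass into the same node. Flush each four times with 1 mL of ice-cold PBS into separate tubes.
2. Spin at 400 g for five minutes. Combine the cells, but freeze the supernatants individually at −80°C, since later flushes would dilute the signal.
3. Note any redness without excluding tubes for it. Fill an identical needle with that dog's blood, flush with 1 mL, and process it alike.
4. Apply one detection rule and count cytokines found in the aspirate but not its blood control. Carryover is an unlikely source of these.

The second-pass preference has only slim support, from healthy human neck nodes. In your first few dogs, compare both first flushes on that count, overall abundance, and correlation between animals before committing.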